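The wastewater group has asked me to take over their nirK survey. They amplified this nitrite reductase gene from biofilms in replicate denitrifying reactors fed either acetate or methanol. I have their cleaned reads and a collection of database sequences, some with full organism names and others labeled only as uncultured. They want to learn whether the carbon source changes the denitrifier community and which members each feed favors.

I could train a classifier on the organism names, but nirK has moved between distant taxa, and some genomes hold divergent copies. Bootstrap votes for a perfectly recognizable sequence could land in several phyla and agree on nothing below Bacteria. The labels need to express the gene's own relationships, so that is where my time should go.

1. I will build a protein tree of the references, including members of published clades. If no scheme fits, I will name well-supported clades myself. Should the tree largely match host taxonomy, prefixes will add little.
2. I will assign each gene copy by its placement, regardless of organism name, and mark uncertain copies as unassigned.
3. I will retain uncultured sequences that sit within clades and fill their empty ranks with placeholders. They may be the nearest relatives of the reactor populations.
4. I will rewrite all lineages as `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. This is the essential step, because votes divided among hosts can now agree on a clade.
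5. I will form OTUs with OptiClust, initially at 97% similarity. Abundance-based greedy clustering can fold distinct variants together, making names coarser and the feeds look more alike.
6. I will run classify.seqs on the representatives with a starting cutoff of 50, remembering that this is lenient and refers to bootstrap support, not identity.
7. I will report each OTU's clade alongside its deepest supported taxon.
8. I will compare feeds by PERMANOVA over about ten rarefactions. I need the full table, since keeping only abundant OTUs could discard the differences that better clustering preserves.

I cannot assume the benefit for nirK. I will therefore classify against the same references with and without prefixes and compare the fractions named at each rank. Held-out references will give me error rates and a final cutoff, and any OTU central to our conclusions goes back on the tree.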